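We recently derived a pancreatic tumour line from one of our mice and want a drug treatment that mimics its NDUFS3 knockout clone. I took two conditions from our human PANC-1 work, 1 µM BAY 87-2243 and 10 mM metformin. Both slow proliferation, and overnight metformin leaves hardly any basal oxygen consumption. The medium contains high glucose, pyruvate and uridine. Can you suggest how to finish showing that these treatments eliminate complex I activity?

Neither condition is yet shown to eliminate it. BAY 87-2243 can slow growth at well below its respiratory IC50, and metformin can erase basal respiration at a fraction of the dose that erases maximal respiration. Your priority is to reset both doses against uncoupled respiration in the new line.

Begin with broad concentration ranges. Take BAY to 20 µM or beyond, and metformin to about 50 mM with a 24-hour preincubation. Include EVP 4593 on either side of 200 nM, since its potency appears to vary less between models. A human–mouse difference in the ND1 subunit may explain BAY's larger shift, but that idea comes from docking and cannot predict your dose.

On the analyser, take a baseline, add the fast-acting inhibitors, and follow with oligomycin, FCCP at a separately established optimum, and rotenone/antimycin A. Call the FCCP rate F and the final rate R. The capacity remaining is (F − R) in treated wells divided by (F − R) in vehicle wells. Adopt the lowest concentration at which this is close to zero.

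Check that you can deliver that amount. For example, 20 µM BAY in 0.1% DMSO calls for a fully dissolved 20 mM stock.

Now treat your knockout alongside the parent for 72 hours in your present medium. Work out percent inhibition within each genotype as 100 × (1 − treated fold growth / vehicle fold growth). A faithful mimic should do nothing further to the knockout. BAY may meet that standard at a surprisingly high concentration, whereas metformin may fail it even at a partly blocking one.

Finish with ATP synthesis in permeabilized cells, looking for loss of the pyruvate/malate response with the succinate response preserved. Do not raise the dose in pursuit of killing. In medium this rich, specific blockade mainly slows division, and extensive caspase activity points to other targets.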